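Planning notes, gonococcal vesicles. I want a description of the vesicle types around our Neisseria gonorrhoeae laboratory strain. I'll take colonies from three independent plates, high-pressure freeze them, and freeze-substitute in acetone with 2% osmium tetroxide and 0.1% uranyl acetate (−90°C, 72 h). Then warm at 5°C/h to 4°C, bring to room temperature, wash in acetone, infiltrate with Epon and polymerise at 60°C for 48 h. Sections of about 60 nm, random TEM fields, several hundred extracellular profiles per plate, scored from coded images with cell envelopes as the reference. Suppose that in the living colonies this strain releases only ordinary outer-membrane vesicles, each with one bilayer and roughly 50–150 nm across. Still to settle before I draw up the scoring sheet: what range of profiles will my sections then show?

The main question for scoring is whether processing could turn a single bilayer into an apparent double one. That would need vesicles to collapse into cups or wrap around each other. High-pressure freezing immobilises them within milliseconds, and the water is replaced in the cold while osmium and uranyl acetate stabilise the membranes, so there is little opportunity for such rearrangement. Modest shrinkage and knife compression will alter size and roundness without adding a membrane. Any badly frozen patch will be recognisable from its damaged cell envelopes.

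The rest is geometry. A 60 nm section contains most of a small vesicle but only a slice of a large one. Cuts through the middle give crisp rings, while grazing cuts give smaller, fuzzy discs. Two vesicles occasionally overlap in projection, usually as intersecting outlines. A stained bilayer can appear as two dark lines a few nanometres apart, but that is one membrane, as the neighbouring cells' outer membranes will show. Two bilayers would resemble the complete envelope, with a distinct gap between them.

The sections will therefore show essentially one population: round to slightly oval profiles bounded by a single bilayer, mostly about 50–150 nm across, with a tail of smaller grazing cuts and some buds attached to cells. There should be no convincing double-bilayer class. The sheet needs diameter, free or attached, and membrane count (one, two or unscorable), with nearly all scorable profiles falling under one.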